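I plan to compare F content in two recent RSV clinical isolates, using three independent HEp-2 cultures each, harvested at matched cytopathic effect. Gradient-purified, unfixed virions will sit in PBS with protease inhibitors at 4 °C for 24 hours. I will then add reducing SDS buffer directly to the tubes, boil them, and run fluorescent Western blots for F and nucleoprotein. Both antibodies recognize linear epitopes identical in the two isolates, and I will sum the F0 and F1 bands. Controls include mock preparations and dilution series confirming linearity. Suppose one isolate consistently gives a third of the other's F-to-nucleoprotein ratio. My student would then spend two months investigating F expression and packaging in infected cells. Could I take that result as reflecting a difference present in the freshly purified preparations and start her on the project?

The 24 hours in PBS could mislead you only by changing how much F or nucleoprotein the blot detects, and by doing so unequally in the two isolates. RSV is fragile, and during that time it may lose infectivity and some F may flip from the prefusion to the postfusion form, perhaps faster in one isolate. That would matter with a conformation-specific antibody. But you are boiling in reducing SDS and detecting identical linear epitopes, so F should count the same whichever shape it had.

Could F leave the sample? Particles might rupture, clump, shed membrane or stick to the plastic, and if you pelleted or transferred them afterward, you could lose F and nucleoprotein unequally. Because you add the buffer directly to the tubes, anything shed is still there, and hot SDS should recover nearly everything on the walls.

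That leaves destruction of the protein itself. Any conversion of F0 to F1 is covered by summing the bands. To create your result from equal starting ratios, other proteolysis would have to remove at least two thirds of the detectable F in one isolate, or of the nucleoprotein in the other. That is very unlikely in purified material kept cold with inhibitors, especially across three independent preparations. Your dilution series also rules out saturation, and the mocks check for cellular bands masquerading as either protein.

The ratio does describe everything that came off the gradient, so it need not mean fewer spikes on each infectious particle. The isolates could differ in particle shape, nucleocapsid content or release of F-bearing vesicles. Those differences would already be present in the fresh preparations, though, and they fall within a study of expression and packaging. Matching cytopathic effect makes a gross difference in cell breakdown less likely, too.

So yes, if the threefold difference holds across your cultures, I would be confident it was there when you finished purifying, though its cause remains open. Run the experiment as planned and, with that result, start her on the project.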